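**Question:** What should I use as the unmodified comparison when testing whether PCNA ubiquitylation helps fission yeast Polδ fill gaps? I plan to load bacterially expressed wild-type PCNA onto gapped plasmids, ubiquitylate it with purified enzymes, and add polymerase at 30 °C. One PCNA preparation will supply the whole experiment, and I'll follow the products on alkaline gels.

**Best answer:** Whenever you take away a modification, ask whether the means of removal also damages its carrier, because both losses would be scored as one. In cells, pcn1-K164R can slow bulk replication and lower bound Polε while deletion of the ligase Rad18 barely affects either, probably because the substitution harms PCNA. Experience varies among labs, so users of that allele need to check.

The problem depends on having changed the protein's sequence. All your reactions draw on the same wild-type preparation, which comes out of bacteria without ubiquitin, so there is no substitution to cause a second defect.

Use the ordinary mock reaction. Split the loaded PCNA, give both halves the same enzymes, ATP and incubation, and leave ubiquitin out of one. Measure the modified fraction on a blot as usual, then add equal amounts of Polδ and compare the time courses of gap filling.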